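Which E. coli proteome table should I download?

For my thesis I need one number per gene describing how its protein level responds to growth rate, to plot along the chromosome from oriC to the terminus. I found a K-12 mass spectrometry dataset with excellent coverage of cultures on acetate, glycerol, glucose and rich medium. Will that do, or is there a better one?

A gene's slope against growth rate often changes sign between studies, so even an excellent table can conceal or reverse your trend. Download every wild-type, steady-state dataset whose growth rates differ at least twofold. In each separately, regress ln(copy fraction) on growth rate, obtaining slope k and standard error SE. Your number per gene is Σ(k/SE²)/Σ(1/SE²). Then repeat the calculation on random subsets of conditions of increasing size. If the correlation with position has not levelled off by the full set, noise is probably still weakening it.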